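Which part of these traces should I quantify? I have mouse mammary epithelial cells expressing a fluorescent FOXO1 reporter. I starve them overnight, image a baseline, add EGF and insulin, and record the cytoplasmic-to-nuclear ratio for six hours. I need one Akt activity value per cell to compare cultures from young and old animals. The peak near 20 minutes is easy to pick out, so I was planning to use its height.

**Best answer:** Use each cell's median over roughly 90-360 minutes, minus its prestimulation median. The early peak can overstate Akt activity because other kinases probably help export the reporter just after stimulation, and baseline subtraction cannot remove that.

In MCF10A cells, the signal becomes Akt-specific after about an hour. Your mouse cells may differ, so pretreat separate wells with vehicle, MK2206 or ipatasertib. Expect a transient rise even with Akt fully blocked, followed by a low trace. Start scoring once both drugs hold the rise near zero while vehicle cells stay elevated.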